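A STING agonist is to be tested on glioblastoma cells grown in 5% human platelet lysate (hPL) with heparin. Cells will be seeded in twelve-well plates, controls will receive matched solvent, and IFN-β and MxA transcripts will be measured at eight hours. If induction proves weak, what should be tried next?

Fold induction assumes a resting control, but this one is fed a rich, undefined supplement. Anything that does part of the treatment's work beforehand makes the treatment look unimportant. Germ-free mosquito larvae illustrate this: given enough bacteria, they develop even on strains missing a useful metabolic pathway, probably because the inoculum brings ready-made nutrients.

Here the supplement may be doing the agonist's work. If a fixed signal is added to a baseline five times higher, a sixfold induction becomes twofold, and a good compound could be rejected.

Try changing the medium first. hPL can activate interferon signalling in these cells, including IRF3, IFN-β and MxA. Although a smaller inoculum exposes the bacterial defect, cutting hPL to 2.5% does not remove this signalling. Grow cells in 10% fetal bovine serum (FBS) for a provisional two or three passages. Compare unstimulated cultures in FBS, FBS plus heparin, and hPL, normalising all to FBS. When the FBS baseline is low and steady, and transfected poly(I:C) induces IFN-β, retest the agonist in FBS.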